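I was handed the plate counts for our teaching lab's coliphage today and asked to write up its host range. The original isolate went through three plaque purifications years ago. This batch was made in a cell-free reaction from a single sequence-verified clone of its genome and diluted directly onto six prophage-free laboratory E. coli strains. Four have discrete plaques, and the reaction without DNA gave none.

Can I credit all four hosts to this phage? I would hesitate if the batch rested on plaque picking alone, because a second phage can persist through three rounds and add its hosts to the list. But these particles came directly from one verified cloned genome, so no companion from the original sample had a route into them. A search for a mixture would add nothing. I will calculate titers, divide each by the titer on the usual host, and report four hosts for this phage, giving detection limits for the two negative strains.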